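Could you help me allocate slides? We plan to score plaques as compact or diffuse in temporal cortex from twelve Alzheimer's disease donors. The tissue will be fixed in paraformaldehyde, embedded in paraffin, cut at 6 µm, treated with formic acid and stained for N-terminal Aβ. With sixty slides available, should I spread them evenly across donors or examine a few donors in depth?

Before counting slides, I would ask whether the shapes you score will survive the preparation. A deposit that is poorly secured can spread during harsh treatment, and replication would only repeat the distortion.

That is a concern in APP knock-in mice, where paraformaldehyde followed by formic acid makes plaques look diffuse, probably because their rapidly formed deposits are too weakly fixed. Morphology in those animals calls for Bouin's or Davidson's fluid. Your plaques, however, are human, and human plaques tolerate this sort of processing.

Keep your fixation and retrieval, then, and give each donor five well-spaced sections. Mix donors across staining runs, score the slides blind, and treat the donor as the replicate. No slides need to go to a fixative comparison.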